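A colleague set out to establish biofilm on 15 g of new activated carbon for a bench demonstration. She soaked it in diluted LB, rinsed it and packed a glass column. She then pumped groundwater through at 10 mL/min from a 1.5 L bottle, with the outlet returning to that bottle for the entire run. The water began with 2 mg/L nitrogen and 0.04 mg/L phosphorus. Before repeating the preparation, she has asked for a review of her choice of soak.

The usual approach is to pick LB whenever the water is nutrient-poor, and its flaw is that concentration alone ignores how much water arrives. In once-through columns, continual mineral delivery can make adsorbed sucrose the more productive preload.

Here, however, the outlet returns to the bottle. However fast the pump runs, the cells have only the original 1.5 L to draw on. Concentration × reservoir volume ÷ dry mass gives 0.2 mg nitrogen and 0.004 mg phosphorus per gram. A sugar load of 10 mg carbon would require roughly 1.2 mg and 0.26 mg. Her system is effectively a closed, unsupplemented batch, so LB is the sound choice.

She should repeat the preparation as planned. She can confirm loading from the drop in dissolved organic carbon × soak volume ÷ dry mass, aiming near 10 mg/g. Direct evidence for recirculating beds is thin, so she should follow growth over several days beside an unloaded column with its own bottle. Identical sonication followed by flow cytometry will give comparable counts per dry gram.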